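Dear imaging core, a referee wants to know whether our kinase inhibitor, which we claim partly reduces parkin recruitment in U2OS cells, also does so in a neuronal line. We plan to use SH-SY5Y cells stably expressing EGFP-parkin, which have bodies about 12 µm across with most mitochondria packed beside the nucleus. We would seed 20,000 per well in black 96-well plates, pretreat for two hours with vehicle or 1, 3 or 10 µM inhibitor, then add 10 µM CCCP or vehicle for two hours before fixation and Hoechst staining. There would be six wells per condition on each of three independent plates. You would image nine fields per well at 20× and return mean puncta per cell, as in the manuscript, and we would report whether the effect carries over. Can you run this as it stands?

The treatment itself looks suitable. Two hours of 10 µM CCCP normally drives robust parkin recruitment, and stable EGFP-parkin removes any dependence on endogenous expression. Inhibitor wells without CCCP should expose compound fluorescence or baseline effects, Hoechst counts will reveal substantial cell loss, and three independent plates provide reasonable replication. Assuming a standard 0.32 cm² well, 20,000 cells of this size should not be overcrowded.

The harder issue is whether puncta count means the same thing in these cells. U2OS cells are broad and flat, so parkin-coated mitochondria can often be counted separately. Here the nucleus occupies much of a 12 µm body, and the mitochondria are already packed beside it before CCCP encourages further clustering. At a typical effective resolution of around 1 µm at 20×, many could merge into one or two objects. A cluster with half as much parkin could then give the same count as a fully coated one, and patchy recruitment could even raise the count.

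That risk bears directly on a claim of partial inhibition. CCCP and vehicle might separate clearly while intermediate responses remain indistinguishable, and more fields or wells would not repair this. An unchanged count could therefore be reported to the referee as a failure to carry over when the inhibitor had actually worked. Measuring how much parkin moves onto mitochondria avoids the need to resolve them individually.

The experiment should not run with puncta per cell as its deciding readout. Confidence in that judgment is high, although the extent of merging is unmeasured. Keep the dosing and replication, add a TOM20 stain after fixation, and measure the mitochondrial to cytosolic EGFP intensity ratio per cell by confocal imaging at 40× or higher. Before committing the three plates, use a short CCCP time course to confirm that this ratio distinguishes partial from full recruitment.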